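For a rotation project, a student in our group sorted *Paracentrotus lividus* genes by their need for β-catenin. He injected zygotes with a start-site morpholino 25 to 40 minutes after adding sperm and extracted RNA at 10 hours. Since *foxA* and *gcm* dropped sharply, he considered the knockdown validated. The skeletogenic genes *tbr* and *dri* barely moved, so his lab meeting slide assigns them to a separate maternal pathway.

His positive controls show that the morpholino works, but they cannot show that it arrived soon enough. Endoderm and non-skeletogenic mesoderm need hours of β-catenin production, which is why *foxA* and *gcm* fell. Skeletogenic genes also depend on β-catenin, yet the first 20 minutes or so of translation can bring them to roughly normal qPCR levels. Every zygote he injected had already had that long, and a morpholino leaves finished protein alone.

The essential correction is to inject eggs before adding sperm. He should keep late-injected and uninjected siblings, then measure all four genes at about 10 and 15 hours to distinguish activation from maintenance. Both injected groups should become animalized, so their appearance will not separate them. If *tbr* and *dri* disappear only after egg injection, they require β-catenin and a brief supply suffices.

I would also stain for *tbr* by in situ hybridization, since a normal total can hide fewer, patchy cells stuck in the epithelium. For now, the slide should call both results inconclusive.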